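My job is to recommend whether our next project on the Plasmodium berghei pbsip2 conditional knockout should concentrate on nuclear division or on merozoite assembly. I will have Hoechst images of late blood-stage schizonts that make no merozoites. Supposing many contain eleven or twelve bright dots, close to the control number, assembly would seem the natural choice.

Those dots cannot tell me that division finished. In this mutant, over a third of arrested schizonts can exceed ten Hoechst foci while just a few percent exceed ten Giemsa nuclei. Separated chromosome sets probably share undivided nuclei, though Giemsa may blur close neighbours together.

I need both counts, scored blind in matching bins and reported separately, with agreement in segmented controls. Then I need electron microscopy of the mutant: shared envelopes would indicate undivided nuclei, and individual envelopes would indicate Giemsa undercounting. I will choose the project after seeing the envelopes.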